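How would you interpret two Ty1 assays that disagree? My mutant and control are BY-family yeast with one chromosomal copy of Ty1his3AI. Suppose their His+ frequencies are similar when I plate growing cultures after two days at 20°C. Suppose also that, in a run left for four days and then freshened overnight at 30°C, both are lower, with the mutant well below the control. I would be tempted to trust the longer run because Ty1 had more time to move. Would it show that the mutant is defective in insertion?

That result would not establish an insertion defect. A longer run gives a fuller record only if the marker is stably inherited and marked cells grow and plate as well as the others. You cannot assume that here. Apparent rates can be roughly sixfold lower once cultures enter stationary phase, and freshening stationary cells at 30°C can lower the His+ fraction too. Your mutant might simply undergo a larger decline, and the cause of these declines has not been determined.

I would follow both strains through a single experiment. Seed replicates at 5,000 cells/mL, grow them at 20°C, and take the first samples at the same mid-exponential density, even if that means different times. Sample the same flasks at saturation and after overnight regrowth at 30°C. Make His+ and viable platings immediately each time.

If the strains decline in parallel, their relative comparison stands, and you should standardize the schedule. If the mutant again falls further, conclude that the difference depends on growth history, and report directly plated, doubling-matched results for each phase separately.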